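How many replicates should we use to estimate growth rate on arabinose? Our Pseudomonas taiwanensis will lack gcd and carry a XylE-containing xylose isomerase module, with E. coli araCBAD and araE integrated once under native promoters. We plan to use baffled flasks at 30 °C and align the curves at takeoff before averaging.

Before counting flasks, notice that you're boosting one step, uptake, without knowing that it limits anything. Overdriving a step can reduce useful output. Bacteria strongly induced to make the fluorescent protein smURFP leave most of it without pigment, probably because pigment supply falls behind.

Your counterpart is the AraE transporter. If it stalls growth until mutants take over, aligning curves will conceal the delay, and replication will only sharpen the wrong strain's rate.

In this background even one native-promoter copy of araE can do that, probably through overexpression, while araCBAD alone grows well. Reports are mixed, so build both versions. Start with three independent clones each, follow them on arabinose and glucose for up to a week, and report lag separately from rate. Retest and sequence isolates from late flasks before attributing their rates to your construct.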